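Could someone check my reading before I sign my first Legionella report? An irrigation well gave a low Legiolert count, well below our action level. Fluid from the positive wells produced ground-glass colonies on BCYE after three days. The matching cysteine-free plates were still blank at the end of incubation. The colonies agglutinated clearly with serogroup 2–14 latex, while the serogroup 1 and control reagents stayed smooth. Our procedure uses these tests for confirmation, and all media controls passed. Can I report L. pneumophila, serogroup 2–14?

Results like yours arise when L. pneumophila multiplies in the tray, grows on agar that supplies the cysteine it needs, and carries a surface antigen recognized by the latex antibodies. Yes, report it under your procedure as L. pneumophila, serogroup 2–14, with the tray's most probable number.

These tests cause undercounting when an isolate with typical colonies grows slowly and sparsely without cysteine and also reacts with neither latex reagent. Some environmental L. pneumophila do both, so they get discarded as false positives. An isolate like that should stay presumptive until mip qPCR or MALDI-MS identifies it.

Your cysteine-free plates stayed blank, however, and you have a clear latex reaction with a smooth control. Morphology, growth requirement and serology all agree, so there is no rejection to reconsider and no reason to mark the report as pending.

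Latex can occasionally react with other organisms, which makes species checks on latex positives a useful part of laboratory quality control. For this low count with concordant results, go ahead and sign.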